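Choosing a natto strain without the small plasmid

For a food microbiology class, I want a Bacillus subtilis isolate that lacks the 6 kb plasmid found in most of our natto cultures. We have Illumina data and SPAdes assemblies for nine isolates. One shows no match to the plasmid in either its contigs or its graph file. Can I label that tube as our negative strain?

Best answer: Not yet. SPAdes sometimes erases a complete plasmid from both files despite having enough reads to build it, because both reflect the same simplification.

Align that isolate's trimmed reads to the plasmid and its assembly together. Compare the fraction of plasmid covered, and its median depth relative to the chromosome, with known positives and negatives. Nearly full coverage at carrier-like depth means it is a carrier, and plasmidSPAdes may recover the sequence. If deep reads show nothing specific to the plasmid, label it "not detected in the reads".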